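A hasty reader blames the guide sequence when the RNA-targeting enzyme Cas13 barely affects a cytoplasmic message. Yet guides transcribed from the usual U6 promoter mostly never leave the nucleus, so even an excellent one has little chance to act.

The actin regulator DAAM1 invites a similar misjudgment. When chemically summoned to a membrane anchor, it seems to do little there, but little has actually arrived, probably because it clings to actin filaments. Each assay scores a transport failure as a functional one.

**Worked case**

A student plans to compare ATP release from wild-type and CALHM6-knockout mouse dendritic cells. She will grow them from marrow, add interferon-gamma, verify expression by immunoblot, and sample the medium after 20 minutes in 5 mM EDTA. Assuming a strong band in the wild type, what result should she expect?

Her cargo is CALHM6, and its unverified journey runs from the cell interior to the surface. In macrophages, brief calcium removal fails to elicit detectable release through this channel, although the method suits CALHM1. That unfinished journey is the probable explanation. Dendritic cells may therefore also show no genotype difference, making the channel seem dispensable.

This remains a suspicion, which she should test by comparing EDTA with the macrophage method. Resting cells stay in their usual calcium-containing medium and receive 50 µg/ml poly(I:C) plus 100 ng/ml LPS. ATP accumulates for three hours, protected throughout by 1 mM ARL 67156. A larger rise over inhibitor-only wells in the wild type, without extra lysis, would expose an EDTA negative as misleading.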